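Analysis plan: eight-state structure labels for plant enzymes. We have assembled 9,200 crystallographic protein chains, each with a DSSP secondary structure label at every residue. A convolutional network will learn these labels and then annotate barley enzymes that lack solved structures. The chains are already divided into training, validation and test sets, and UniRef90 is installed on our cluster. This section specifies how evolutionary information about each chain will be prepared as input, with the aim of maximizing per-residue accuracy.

We will run two PSI-BLAST rounds with `-save_each_pssm -save_pssm_after_last_round`, export both profiles through `-out_ascii_pssm`, and join their 40 log-odds columns to the one-hot sequence. We expect a point or two more accuracy than the customary third-round profile alone provides. Further rounds tend to lose more, probably by admitting distant relatives with different local structure. Scores will remain raw, since a sigmoid flattens strong values and may cost a little accuracy. Because findings vary between laboratories, we will check the stack against rounds 1, 2 and 3 individually, and raw against sigmoid scores, on validation chains with several seeds.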